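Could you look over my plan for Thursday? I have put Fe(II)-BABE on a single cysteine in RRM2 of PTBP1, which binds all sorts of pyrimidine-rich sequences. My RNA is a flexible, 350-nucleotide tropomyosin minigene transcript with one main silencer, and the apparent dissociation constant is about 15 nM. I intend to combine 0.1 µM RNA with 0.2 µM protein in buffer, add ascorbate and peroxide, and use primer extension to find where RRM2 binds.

A quick map made that way could mistake incidental pyrimidine patches for silencer contacts, because naked RNA leaves them all accessible. Add splicing-competent nuclear extract to 9%, ATP to 1 mM and creatine phosphate to 20 mM, and raise your conjugate to 0.9–1.2 µM so that it can compete. Although extract quenches some radicals, its proteins probably shield those patches, and specific cuts can emerge more clearly. Evidence is sparse, so keep parallel lanes without extract. Judge each condition against mock-conjugated cysteine-free PTBP1 in the same mixture, and pursue the one with consistently better contrast.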